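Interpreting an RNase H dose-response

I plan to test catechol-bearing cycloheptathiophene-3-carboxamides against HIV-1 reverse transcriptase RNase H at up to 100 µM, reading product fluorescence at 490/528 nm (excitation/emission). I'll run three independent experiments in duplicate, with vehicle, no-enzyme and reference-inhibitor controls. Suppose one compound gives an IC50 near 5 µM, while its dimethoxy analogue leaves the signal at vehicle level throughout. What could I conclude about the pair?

I'll start with what the compounds could do to the light. If they fluoresced at 490/528 nm, they would add signal and hide inhibition, so that wouldn't create the catechol's falling curve. For the dimethoxy analogue to look falsely inactive, its emission would have to cancel the lost product signal at every dose, which is implausible. Absorption could mimic inhibition, but these scaffolds should absorb mainly at much shorter wavelengths. Even with a generous extinction coefficient of 10,000 per molar per centimetre, 5 µM over half a centimetre gives an absorbance of roughly 0.025, far too little to halve the signal.

Next I consider the buffer. Catechols bind magnesium, but 5 µM compound cannot deplete the millimolar magnesium normally supplied, and binding the active-site metals would be real inhibition. Air, mildly alkaline buffer and trace metals can also oxidise catechols to reactive quinones, while DTT, if present, can trap those quinones or support peroxide formation. The dimethoxy compound would do neither, so the pair cannot distinguish this chemistry from reversible binding. It would have to disable about half the enzyme during the assay to explain the result. That is possible for a catechol, but nothing here points to it, and it bears on how the enzyme is inhibited.

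Finally, I consider whether plastic or dilution from solvent could remove the greasier analogue. Some loss at 100 µM is plausible, but concealing equal potency would require its dissolved concentration to stay around 1 µM or below throughout, which is a much larger loss.

I would conclude that the catechol inhibits RNase H activity with an IC50 near 5 µM, while the analogue is inactive up to a nominal 100 µM. That is a potency gap of more than roughly twentyfold and supports the importance of the free hydroxyls. It does not establish a binding site, chelation or antiviral activity. Before claiming reversible binding, I would check for preincubation dependence and recovery on dilution.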